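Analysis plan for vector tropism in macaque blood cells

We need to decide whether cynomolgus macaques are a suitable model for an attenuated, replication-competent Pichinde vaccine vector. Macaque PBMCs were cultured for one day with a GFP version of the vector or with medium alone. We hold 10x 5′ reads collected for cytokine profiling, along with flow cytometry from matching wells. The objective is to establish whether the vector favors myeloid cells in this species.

The primary analysis will reuse the existing reads. Pichinde RNAs have no poly(A) tails, which might seem to require new libraries with virus-specific primers. However, the unmodified oligo-dT kit captures them readily, so starting over would probably waste samples.

We will append the coding sequences of NP, GP, L, Z and GFP to the macaque reference as annotated genes, then realign exposed and control samples. Any vector count will make a cell positive. The endpoint is positive cells divided by total cells for each animal and cell type.

Experience with this approach comes from human cultures, where about a third of monocytes and very few lymphocytes score positive after a day at a multiplicity of one. We will therefore pilot one exposed and control pair, confirm at least 30,000 reads per cell, and compare the calls with GFP cytometry.

Controls should be negative. Appreciable signal in empty droplets or lymphocytes from exposed wells will prompt a higher threshold. Custom primers will be considered only if RNA signal remains poor despite clear GFP expression.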